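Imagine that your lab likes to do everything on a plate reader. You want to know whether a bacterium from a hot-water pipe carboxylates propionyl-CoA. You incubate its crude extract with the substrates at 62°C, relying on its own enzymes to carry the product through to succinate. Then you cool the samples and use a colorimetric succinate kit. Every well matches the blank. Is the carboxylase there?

A downstream signal reports only the intermediate that survives to reach it. In hot extract, methylmalonyl-CoA can be hydrolyzed before the mutase gets a turn, so you can have brisk carboxylation and no succinate. Go after methylmalonate itself. Feed the reaction carbon-13 bicarbonate, take timed samples, dry and silylate them, and use GC-MS with standards to tell methylmalonate from succinate. Subtract natural isotope abundance, then ask whether the label climbs and needs both ATP and propionyl-CoA. Extracts differ, so add some authentic thioester to yours and see what it becomes.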